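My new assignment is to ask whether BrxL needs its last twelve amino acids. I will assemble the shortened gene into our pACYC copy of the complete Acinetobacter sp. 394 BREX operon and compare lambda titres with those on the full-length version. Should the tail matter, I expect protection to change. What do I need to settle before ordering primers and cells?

I need to settle the host. Habit says DH10B, but it can return these assemblies with nearly every copy disabled, and I would blame the missing tail. Picking extra colonies would hardly help. ER2683 keeps the system active and gives intact clones, so it is my best bet, even though assembly quality may explain that contrast. Checking only the shortened end would also miss faults in other genes. I will transform the reaction straight into ER2683, sequence several whole plasmids, and assay and freeze a clone carrying only the truncation.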